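A hasty observer who sees clock proteins creep slowly into the nuclei of cultured S2 cells may think that the delay measures the circadian timer. Yet some sublines probably have too little of a nuclear transport factor, and supplying it speeds entry. Part of the apparent timing then belongs to the host cells.

Any standard stock can lend its peculiarities to whatever is tested in it. Missing equipment makes the subject seem less capable, and extra equipment makes it seem more so. Consider a case from fly genetics.

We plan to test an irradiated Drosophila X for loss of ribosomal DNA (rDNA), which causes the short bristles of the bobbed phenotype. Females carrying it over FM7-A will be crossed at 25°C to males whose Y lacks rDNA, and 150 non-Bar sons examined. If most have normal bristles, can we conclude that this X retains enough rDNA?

The balancer stock, like the cultured cells, is being trusted as neutral for the very function under test. The subline appears to supply too little, whereas this stock supplies something extra. A son may receive rDNA from his mother independently of the irradiated X, so a deficient chromosome could pass as normal. The remedy must therefore be removal rather than supplementation.

FM7-A is an X;4 translocation. Bar and Tubby mark its large piece, while its rDNA and essential X tip are joined to an unmarked fourth chromosome. Balancer males need that chromosome and cannot be homozygous for another fourth. Other flies tolerate one or two copies, so choosing non-Bar sons does not exclude it.

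Draw no conclusion from this cross. Rebalance the irradiated X over FM7c, then make a recessive fourth-chromosome marker homozygous to expel the small piece. Run the bobbed test with those females.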